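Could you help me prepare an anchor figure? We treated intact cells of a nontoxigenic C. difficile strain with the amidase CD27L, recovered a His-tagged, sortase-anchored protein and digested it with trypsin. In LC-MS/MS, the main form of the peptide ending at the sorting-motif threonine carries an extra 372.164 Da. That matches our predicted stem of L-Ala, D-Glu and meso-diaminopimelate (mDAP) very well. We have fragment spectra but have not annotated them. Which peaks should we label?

First use the fragments to find which end of the stem holds the alanine. In your preparation, it is most likely the C-terminal end. Anchors released from intact C. difficile by CD27L can lack L-Ala, and positions 2–4 have exactly the formula of your predicted tripeptide. The amidase annotation cannot settle this, because the activity is presumed and the cells carry their own hydrolases.

1. Test both orders. Loss of Glu (129.043 Da) with Ala retained, leaving y ions shifted by 243.122 Da, puts Glu first. Loss of 89.048 Da puts Ala at a C terminus. Your predicted tripeptide should instead lose 71.037 and 200.080 Da. Require several concordant ions that the protein's own residues cannot explain.

2. Search again with and without position 1, including dimers with either or both stems trimmed. Add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per mDAP and 57.0215 per Gly to the peptide ending at threonine. Prioritize 301.127 Da for positions 2–3, 358.149 Da for positions 2–4 ending in Gly, and 673.292 Da for a dimer of the 372.164 and 301.127 Da forms.

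3. Label the linkages. Threonine-containing y ions shifted by 172.085 Da identify attachment through mDAP. If the dimer loses its only alanine from a C terminus, that supports a 3→3 cross-link.

4. Inspect related species, even under the same chromatographic peak. Alanine-free stems corroborate trimming. A species about 18 Da heavier that readily sheds the excess may be a water adduct.

If the spectra are too weak, draw D-Glu first, mDAP second and D-Ala last, and mark the order provisional. State that stereochemistry is inferred from wall chemistry.

The evidence for trimming is limited to one overexpressed, tagged protein in one strain. Before attributing the cut to CD27L itself, test it on purified, enzyme-free walls.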